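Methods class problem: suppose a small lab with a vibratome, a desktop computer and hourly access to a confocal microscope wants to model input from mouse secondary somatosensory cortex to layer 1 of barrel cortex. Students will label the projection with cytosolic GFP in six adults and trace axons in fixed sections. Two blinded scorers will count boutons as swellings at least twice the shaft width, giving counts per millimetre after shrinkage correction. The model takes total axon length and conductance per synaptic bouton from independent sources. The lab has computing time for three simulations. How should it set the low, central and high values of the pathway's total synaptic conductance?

Total conductance is axon length times synaptic boutons per millimetre times conductance per bouton. My first thought is to use the mean count and its confidence limits across six mice, but that only works if animal variation is the main uncertainty.

Shrinkage is corrected, and two blinded scorers limit individual bias. Boutons with several release sites should already be covered by a conductance defined per bouton. Sampling error is probably modest: if mice vary by, say, 20%, six give a 95% interval of about 21% either side of the mean.

However, the model needs synaptic boutons, and the students are counting swellings. Cytosolic GFP reports volume, so a mitochondrion or fixation bead can pass the threshold without a synapse, while a synapse on a slight thickening is missed, though results differ between labs on how often either happens. Thin cortical axons are also at or below confocal resolution. Blur widens the shaft proportionally more than the bouton, so a true twofold swelling can fail the rule. Both scorers could agree perfectly in all six mice and share the same error, leaving all three simulations on one side of the truth.

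Could the errors cancel? Partly, but I have no grounds to assume so. My recollection is that most clear cortical varicosities do bear synapses, which makes undercounting my larger worry. Either error could plausibly exceed the sampling interval. Electron microscopy would calibrate this but is beyond the lab's equipment, and synaptic immunostaining in dense layer 1 neuropil brings its own assignment errors. The three runs are better spent spanning the uncertainty.

I would set the central value to mean density times the supplied length and conductance, explicitly assuming one synaptic bouton per counted swelling, and set the low and high values at half and twice that. The factor of two is my judgement, so it should be reported as a sensitivity range, and widened if the borrowed inputs are comparably uncertain. Bounds drawn only from variation among mice would carry a substantial risk of making the model's conclusions look more robust than they are.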